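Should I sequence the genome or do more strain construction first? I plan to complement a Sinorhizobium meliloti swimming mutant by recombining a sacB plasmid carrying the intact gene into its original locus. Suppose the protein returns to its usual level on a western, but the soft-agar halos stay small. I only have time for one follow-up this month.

Going straight to genome sequencing assumes that a normal band proves function, which it doesn't. In a Pseudomonas aeruginosa parB null, a similar integrant can have normal-looking protein levels yet retain motility and segregation defects that restoring the locus corrects. That failure is one unquantified observation, so it is only a risk in Sinorhizobium, but sacB makes checking cheap. Select plasmid loss on sucrose, confirm the wild-type allele by PCR and sequencing, and compare halos with wild type, mutant and integrant. Do that first, and sequence the genome if the repaired strain still swims poorly.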